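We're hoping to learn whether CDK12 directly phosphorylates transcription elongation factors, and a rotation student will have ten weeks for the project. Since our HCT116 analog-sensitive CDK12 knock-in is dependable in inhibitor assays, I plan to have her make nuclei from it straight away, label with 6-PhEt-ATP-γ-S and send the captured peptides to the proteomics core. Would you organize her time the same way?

I'd have her begin by putting extra Flag-tagged analog-sensitive CDK12 into those cells. Dependable as they are for inhibition, their nuclei label too feebly to show even the C-terminal domain of RNA polymerase II, so a missing elongation factor would tell you nothing. With more kinase, that known target appears and you get about four times as many sites to consider.

Once an immunoblot shows the increase and mass spectrometry of a Flag purification shows cyclin K, she can label. Use 100 µM analog in hypotonic buffer with 2 mM MgCl₂ and 0.5 mM MnCl₂, for two hours at 30°C, and capture peptides from 1 mg of digested protein. She should keep what two biological replicates share, dropping anything seen in wild type plus analog or the overexpressor plus regular ATP.

A good part of the gain may be off-target. While she builds the line, run phosphoproteomics on the original cells with their inhibitor and, separately, THZ531, since CDK13 can cover for CDK12. Expect under half of her sites to respond, with the rest undecided. Save her final weeks for testing the best elongation factor hits with purified kinase.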